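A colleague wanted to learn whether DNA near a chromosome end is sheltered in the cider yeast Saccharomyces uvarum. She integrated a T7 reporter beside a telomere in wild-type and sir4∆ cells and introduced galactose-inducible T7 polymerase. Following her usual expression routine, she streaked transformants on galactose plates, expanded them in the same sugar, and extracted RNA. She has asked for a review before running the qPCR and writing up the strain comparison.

These samples can describe what happens after many generations with polymerase, but they may badly underestimate the initial protection. At S. cerevisiae HMR, sustained exposure erodes a block of a hundredfold or better until only severalfold remains. A small difference between her strains would therefore be ambiguous: the telomere might be poorly shielded, or well shielded but slowly leaky.

She should return to cells that were never induced and culture them in 2% raffinose, using three independent starters per genotype. Once they reach OD600 0.7, she should reserve a sample, supplement with galactose to 2%, and harvest half an hour later and again at hours one, two, four and eight. Diluting with galactose medium will keep the density steady.

For every harvest, she should normalize reporter RNA to a reference transcript and take the sir4∆ to wild-type quotient, confirming comparable polymerase levels by immunoblot. Two hours is only a starting guess for another species and locus. Her curves should identify an early point with robust mutant signal and minimal wild-type rise, and her report should state that time.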